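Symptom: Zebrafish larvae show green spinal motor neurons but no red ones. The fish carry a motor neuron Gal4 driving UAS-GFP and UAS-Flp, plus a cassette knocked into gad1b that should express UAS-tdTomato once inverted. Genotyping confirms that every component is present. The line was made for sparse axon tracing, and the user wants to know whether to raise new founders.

A UAS reporter within an endogenous gene can remain dark despite Gal4 and Flp, apparently where cells keep that gene silent. Motor neurons are cholinergic, whereas gad1b marks GABAergic cells, so a sound line could look like this. The evidence comes from flies and is limited, so test it before replacing founders. Cross the line to a pan-neuronal Gal4 with Flp, and test your motor neuron driver with a reporter known to work there. If both label cells, keep the line and trace with an insertion in a gene that motor neurons express.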